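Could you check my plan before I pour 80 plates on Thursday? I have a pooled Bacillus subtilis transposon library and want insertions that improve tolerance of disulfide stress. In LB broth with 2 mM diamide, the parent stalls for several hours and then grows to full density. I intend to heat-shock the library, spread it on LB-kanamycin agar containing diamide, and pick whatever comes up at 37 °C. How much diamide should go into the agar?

Most people would reuse 2 mM, but that will probably give you 80 empty plates. A broth culture likely recovers by collectively consuming the diamide, whereas an isolated cell on agar keeps receiving more by diffusion.

Expect a useful plate dose near 200 µM, with little room for error. Half that can admit poorly tolerant satellites, and double can prevent colonies altogether. These figures rest on one strain, so use Thursday for a pilot.

1. Pour fresh kanamycin plates with 0, 50, 100, 200, 300 and 400 µM diamide, protecting it from heat and light.
2. Spread the library with exactly the heat shock and inoculum you plan to screen.
3. Choose the dose giving discrete colonies without satellites at 40 hours. If only the control grows, go lower. Waiting longer invites spontaneous mutants.
4. Pour the big batch at that dose, and pick at 16, 24 and 40 hours onto kanamycin alone.
5. Retest every pick against the parent in 2 mM broth, since most will be no better. Map the winners and confirm them with clean deletions.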